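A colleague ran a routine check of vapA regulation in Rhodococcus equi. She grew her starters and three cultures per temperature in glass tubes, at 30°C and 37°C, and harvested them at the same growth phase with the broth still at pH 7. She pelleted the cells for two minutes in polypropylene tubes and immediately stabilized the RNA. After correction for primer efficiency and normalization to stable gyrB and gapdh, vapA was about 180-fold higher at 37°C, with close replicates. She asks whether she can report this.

Report the result as calculated, with the variation among the independent cultures. Nothing here calls for a repeat.

A 30°C baseline deserves suspicion when the cells have grown, or been held alive for long, in plastic. Some lots raise vapA transcript by tens of times at a temperature that should keep it low, which makes the response to warming look much smaller than it is. In that case, the reference should be regrown in glass and the plastic checked against it.

Her cultures, however, were in glass from the starter onward. Their only contact with polypropylene before stabilization was a two-minute spin, which is reasonable handling. Qualifying that lot of centrifuge tubes would add work without changing the conclusion.

The ordinary checks are also satisfied. Growth phase was matched, the broth stayed neutral and the reference genes were steady. A difference on the order of a hundredfold is what this comparison should give. She should use the 30°C group as her calibrator, describe the culture conditions in her methods and finish the figure.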